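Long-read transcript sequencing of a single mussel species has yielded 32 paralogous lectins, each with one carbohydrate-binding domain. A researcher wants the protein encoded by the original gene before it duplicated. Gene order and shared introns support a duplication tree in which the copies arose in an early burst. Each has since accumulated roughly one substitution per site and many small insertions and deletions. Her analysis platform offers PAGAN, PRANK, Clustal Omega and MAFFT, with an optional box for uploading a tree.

**1. Should she upload her duplication tree for the alignment?**

She should for PRANK, which benefits at every depth. PAGAN and Clustal Omega should build their own guides, because the true tree can degrade their deepest ancestors while improving younger ones. Using paralogs from one genome changes nothing here, since the family is still divergent, indel-rich and star-like, and her target is its root.

**2. What workflow should she follow?**

Her first choice should be MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to beat even guided PRANK at the root. Guided PRANK provides a second opinion. She should obtain marginal reconstructions from both untrimmed alignments, using the duplication tree and likelihood-based indel inference, and mark conflicting positions as uncertain.

**3. What would an ancestor much longer than every modern copy suggest?**

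It would suggest underalignment, in which equivalent residues occupy different columns and may be counted repeatedly in the ancestor. That appears costlier than overalignment. Because the evidence covers few simulated conditions, she can check by evolving artificial sequences along her tree and comparing each workflow's root with the known starting protein.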